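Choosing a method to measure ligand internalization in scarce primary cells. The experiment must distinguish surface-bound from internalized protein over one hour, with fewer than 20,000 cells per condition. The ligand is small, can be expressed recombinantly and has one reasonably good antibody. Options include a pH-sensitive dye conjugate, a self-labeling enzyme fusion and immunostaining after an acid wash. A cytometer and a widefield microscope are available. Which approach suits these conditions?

I'd use the pH-sensitive dye conjugate and read it on the cytometer. It adds little bulk to a small ligand and needs few washes, which preserves scarce cells. A dye such as pHrodo Red brightens in acidic endosomes, although its surface signal is dim rather than zero and the earliest uptake will be underestimated.

Aim for one dye per ligand, ideally at an engineered cysteine away from the binding site. Remove free dye thoroughly and confirm activity against unlabeled ligand. Work out the conditions on a receptor-positive cell line first.

Use 10,000 to 15,000 cells in 50 µL in low-binding plates, with ligand at one to three times its Kd. Sample at 0, 5, 15, 30 and 60 minutes at 37 °C, staggering additions so that all wells finish together. Chill, add a viability dye and read promptly at pH 7.4. About 2,000 live events give a reliable median. Include a sample kept on ice for surface background and one with a hundredfold excess of unlabeled ligand for nonspecific uptake.

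To measure the surface pool in the same cells, stain them on ice with your antibody directly labeled in a far-red color, provided it recognizes receptor-bound conjugate. In the pilot, add 20 to 50 mM ammonium chloride just before reading, since a drop in pHrodo signal confirms that it comes from acidic compartments. If the cells are firmly adherent, follow them live on the widefield microscope instead, which gives a whole time course from one well.

A SNAP-tag or HaloTag fusion is better if your treatments alter endosomal pH or you need an internalized fraction, particularly SNAP with a disulfide-linked dye that can be stripped from the surface. However, these tags add about 20 and 33 kDa, respectively, and may change binding or trafficking. If you use one, first compare binding of N- and C-terminal fusions against the free tag on the cell line, since a bulky tag can mask a binding region at one end yet be tolerated at the other. I'd reserve acid washing and immunostaining for a ligand that tolerates no label, because stripping can be incomplete, washes cost cells and degradation destroys the epitope.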